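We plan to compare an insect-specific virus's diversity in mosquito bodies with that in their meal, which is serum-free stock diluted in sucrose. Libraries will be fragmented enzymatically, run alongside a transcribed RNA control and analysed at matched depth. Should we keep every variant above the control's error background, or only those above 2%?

Unequal coverage is the usual worry, but matching depth deals with that.

What catches my eye is that you are counting rare exceptions among millions of ordinary observations, where occasional mistakes can outnumber real finds. Wildlife surveys overstate occupancy this way when old droppings are sometimes judged fresh. For that to inflate your baseline in particular, the meal would need a source of error that the control and bodies escape.

Bloodmeals can have one. Their viral RNA sometimes carries a batch-specific excess of rare G>U calls, probably from oxidation in blood, even without acoustic shearing. That is why a bloodmeal baseline needs all twelve substitution types compared with those in co-sequenced mosquitoes.

Your meal, though, is serum-free stock in sucrose, so there is no blood exposure for the control to miss. Take your first option, since a 2% cutoff could discard most real variants. Call each sample separately and keep what exceeds the control's background.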